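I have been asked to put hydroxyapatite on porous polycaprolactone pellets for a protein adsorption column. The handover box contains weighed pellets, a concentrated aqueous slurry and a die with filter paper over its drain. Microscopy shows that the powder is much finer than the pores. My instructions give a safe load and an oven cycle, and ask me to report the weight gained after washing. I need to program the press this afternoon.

Press at 100–200 mm/min straight to the safe load: that will be my starting rule. Creeping down at 1–5 mm/min could reach that load with hardly any coating, probably because water leaves through the filter and the slurry stiffens before entering, however roomy the pores. I will check overshoot on a spare and lower the trigger if necessary. The evidence is slim and comes from other materials, so I will vary speed with load and heating unchanged, choose from the plateau in weight gain, and cut a pellet open to check.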